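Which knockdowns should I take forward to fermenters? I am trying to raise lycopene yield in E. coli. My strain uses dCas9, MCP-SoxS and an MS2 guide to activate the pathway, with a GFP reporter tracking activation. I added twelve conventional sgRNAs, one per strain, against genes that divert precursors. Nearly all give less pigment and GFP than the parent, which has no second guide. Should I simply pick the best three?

**Best answer:** Hold off on ranking. Conventional sgRNAs appear to outcompete MS2 guides for dCas9, so your yields may mix knockdown benefits with lost pathway activation. Reclone all twelve spacers into your activator's MS2 scaffold, targeting downstream of each promoter. They should still repress there, despite recruiting SoxS.

This interference varies between labs, so compare the parent with strains carrying a targetless guide in each scaffold. A GFP drop suggests competition. If the matched version also lowers GFP, reduce its expression. Then confirm the knockdowns and rank yields against that matched control.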